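When does a good control leave a total misleading? Purified yeast complex I can carry variable amounts of another enzyme that consumes the same substrate, NADH. Matching the protein added and subtracting a buffer blank still leaves that enzyme's work credited to complex I.

Matching the volumes of two recovery drinks is no safer. Scoring retention as intake minus urine includes water destined for stool, and a concentrated milk drink can leave more of it unabsorbed. Each control matches what goes in, while a second contribution remains free to vary.

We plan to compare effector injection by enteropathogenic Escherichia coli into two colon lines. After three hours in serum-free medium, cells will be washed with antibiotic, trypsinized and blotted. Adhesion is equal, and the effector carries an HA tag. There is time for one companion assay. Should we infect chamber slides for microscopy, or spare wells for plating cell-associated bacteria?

Here too the input is matched, but the output accepts material from more than one source, and will exaggerate whichever source we name it after. Effector from internalized bacteria would escape trypsin and join the injected protein, as the stray enzyme's activity joins the measured rate. We could then mistake the more readily invaded line for the better injection target.

Choose microscopy, because equal adhesion does not establish equal uptake, and plating pools both populations. Uptake of mainly extracellular Pseudomonas can differ severalfold between lines, which is reason to check our strain. Counts will flag the problem, but unlike stool weights they supply nothing to subtract.

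1. Match the blot's medium, dose and duration, and add an earlier time point.
2. Label external bacteria, then fix, permeabilize and label all bacteria in a second color.
3. Count each class in about 150 cells per condition across independent experiments.
4. Compare the between-line ratios. If effector follows internal bacteria, report greater cell-associated effector with greater internalization.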